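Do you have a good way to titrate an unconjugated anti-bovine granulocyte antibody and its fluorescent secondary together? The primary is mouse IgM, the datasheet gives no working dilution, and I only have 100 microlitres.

Use a small checkerboard, which takes under 10 microlitres of primary.

1. Make six twofold primary dilutions, starting with 8 microlitres in 400 (1:50 to 1:1,600).
2. Stain 500,000 fresh, red-cell-lysed bovine leukocytes in 50 microlitres per well, three wells per dilution, for 30 minutes on ice. Wash twice.
3. Add mu-chain-specific anti-mouse IgM, ideally bovine-adsorbed, at 1:100, 1:300 or 1:900 for 30 minutes in the dark, then wash.
4. Include a viability dye, unstained cells and secondary-only wells at each dilution.
5. Pick the pair with the best stain index for granulocytes against lymphocytes, extending the series if it hasn't plateaued. Check that pair against an IgM isotype control.

Gate out autofluorescent eosinophils and watch for clumping at high concentrations. Avoid freeze-thaw cycles, which IgM tolerates poorly.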